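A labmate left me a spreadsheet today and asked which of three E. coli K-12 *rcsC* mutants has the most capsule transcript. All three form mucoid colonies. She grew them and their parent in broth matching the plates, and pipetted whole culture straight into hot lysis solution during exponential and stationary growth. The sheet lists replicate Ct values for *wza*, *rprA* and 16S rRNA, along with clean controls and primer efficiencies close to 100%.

With colanic acid producers, I would worry if the ranking rested on sliminess, which can mainly reflect shedding, or on pellets, which can miss cells with anchored capsule. She lysed whole culture and measured transcripts, so no cells were poured off and colony appearance never entered the numbers.

I can read these data in the ordinary way. I will normalize *wza* to 16S rRNA and then to the parent, do likewise for *rprA*, and send her the ranking for each phase with its replicate spread.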